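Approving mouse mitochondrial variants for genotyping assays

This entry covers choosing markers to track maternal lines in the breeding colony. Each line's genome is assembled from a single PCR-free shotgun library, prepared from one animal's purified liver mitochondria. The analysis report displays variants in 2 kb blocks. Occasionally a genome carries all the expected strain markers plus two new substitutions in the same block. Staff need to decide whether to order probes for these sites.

The customary check is to confirm only the new sites, which falls short for genomes joined from separate amplicons because all the untested pieces could be another animal's. Our genomes each come from one shotgun library, and the blocks are merely display intervals, so the customary check is sufficient.

1. Inspect depth, base quality and support on both strands, because sequencing errors can mimic substitutions.
2. Sanger sequence the sites from the original DNA to confirm them independently.
3. Order probes if they reproduce. The other blocks need no retesting, since they were never handled separately.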